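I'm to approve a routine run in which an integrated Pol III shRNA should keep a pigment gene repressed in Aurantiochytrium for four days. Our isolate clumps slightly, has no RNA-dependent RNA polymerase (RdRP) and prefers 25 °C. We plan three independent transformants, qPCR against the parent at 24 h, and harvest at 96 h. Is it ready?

Insertion-site oddities would be most people's objection, but independent transformants should expose those. I'm more bothered that one early reading stands for a long exposure. Sustained treatments often lose their hold, perhaps as cells adjust. I remember that fluconazole plus cyclosporin A drives Candida counts down on day one, yet the yeast is growing again by day three, and nobody knows why.

Our transcript could come back too, leaving us to report a repression that the harvested cells no longer have. In Schizochytrium, silencing wanes despite a flat native transcript from the promoter, possibly because RdRP amplification is missing. The roughly 20% regained at 96 h with added RdRP is the working discount there, but I can't export it to another species.

I'll approve once we add 60 and 96 h qPCR for all three transformants and the parent.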